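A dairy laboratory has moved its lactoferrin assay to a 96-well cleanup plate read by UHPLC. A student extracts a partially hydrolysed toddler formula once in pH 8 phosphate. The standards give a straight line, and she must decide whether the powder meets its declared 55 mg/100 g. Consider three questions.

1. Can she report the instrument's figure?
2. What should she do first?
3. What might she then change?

1. Reporting now could understate the content by half, because calibration misses extraction and heparin-capture losses, on plates as on columns.

2. She should extract twice and measure what fraction of a known spike returns, as for every product. Plain phosphate often works, but laboratories disagree on hydrolysed formula for untested reasons.

3. Below 90% recovery, she should use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together, considering a third extraction under 100 mg/100 g. Higher pH weakens this recipe. Its support is thin, so she must respike.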